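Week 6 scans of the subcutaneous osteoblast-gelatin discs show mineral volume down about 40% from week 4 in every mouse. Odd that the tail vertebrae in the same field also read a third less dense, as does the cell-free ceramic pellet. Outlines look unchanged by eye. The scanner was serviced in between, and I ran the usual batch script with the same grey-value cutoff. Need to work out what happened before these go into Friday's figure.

This is almost certainly a grey-scale shift from the service. The vertebrae and ceramic won't both have lost a third of their density in two weeks, and a fixed cutoff on dimmer images would drop partly mineralised voxels while leaving the outlines looking the same.

I'll start by comparing the scan and reconstruction logs for one mouse at both time points, looking for these causes, likeliest first:

- The reconstruction scaling or calibration changed. If acquisition settings match but the output range, beam-hardening correction or calibration file differs, I can reconstruct both weeks identically from the raw projections, each with its appropriate calibration.
- The voltage or filter was reset. A harder beam lowers mineral attenuation, so I'd need a phantom scan at the week 6 settings before restoring the protocol.
- The tube or detector response changed. If the logs match, I'll ask the engineer what was replaced or adjusted, then refresh the flat field and recalibrate.

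Either way, I'll scan the hydroxyapatite phantom today, before changing anything. Then I'll convert week 4 with the old calibration and week 6 with the new one, and apply a single threshold in mg HA/cm³. The pellet and vertebrae should agree between weeks to within a few percent, allowing for a little bone growth. Only then will I trust any remaining change in the discs. If they went in without BMP-2, some loss could be real, since mineral in precultured gelatin gels can resorb under the skin by about this stage, so I'd check any drop that survives correction by histology.

If there's no usable earlier calibration, I can map week 6 grey values onto week 4 using soft tissue and the pellet core, provided it isn't saturated, and check the result against the vertebrae. Simply scaling up the volumes won't work, because thresholding isn't linear.

For Friday, I'll use the corrected data if the references agree, noting the recalibration in the legend. Otherwise I'll show week 4 alone and confirm the endpoint with ex vivo scans and histology. I'll also add a pellet density check to the batch script so it flags the next shift.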